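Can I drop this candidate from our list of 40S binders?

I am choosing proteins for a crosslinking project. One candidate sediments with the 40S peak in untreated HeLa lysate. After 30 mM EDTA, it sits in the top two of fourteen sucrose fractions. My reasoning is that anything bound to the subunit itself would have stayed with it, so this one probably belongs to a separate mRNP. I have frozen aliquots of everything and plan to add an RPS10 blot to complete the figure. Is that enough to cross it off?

Crossing it off now could discard a real subunit binder. Removing magnesium loosens rRNA folding, and even RPS10 (eS10), a true ribosomal protein, appears to come off essentially completely at 30 mM EDTA. Your planned blot could also suggest the opposite error: if both proteins lie at the top, you might take their overlap for continued 40S binding.

Work from your frozen aliquots in this order.

1. Extract RNA from all fourteen fractions of each gradient and locate 18S and 28S rRNA. Expect treated subunits to sediment more slowly than native ones.
2. Confirm that the rRNA is intact and that polysomes and 80S ribosomes collapsed.
3. Probe every fraction, alongside input, for the candidate and RPS10. This also tests RPS10 release in your cells, which matters because the evidence covers only one human line and dose. Be wary of RPLP0 too, since it partly leaves the large subunit.

Full-length candidate in fractions without 18S shows only that its association is EDTA-sensitive. Keep it listed, and test binding with magnesium present.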